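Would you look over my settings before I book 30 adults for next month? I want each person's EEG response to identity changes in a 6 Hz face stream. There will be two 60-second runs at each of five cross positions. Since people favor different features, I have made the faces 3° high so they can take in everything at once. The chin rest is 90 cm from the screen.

Change the image height to about 10.6 cm before booking anyone. That gives roughly 6.7°, beyond which you gain few extra detections. Your current faces would sharply reduce the identity signal, leaving perhaps four or five of your 30 volunteers significant at every cross, compared with around twenty after enlargement. Nor can you count on small faces to even out people's fixation differences.

Keep all five crosses if possible. Otherwise, use one just under the nasion and allow for about four misses. Support for that spot is modest, so try those people again at the other crosses.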